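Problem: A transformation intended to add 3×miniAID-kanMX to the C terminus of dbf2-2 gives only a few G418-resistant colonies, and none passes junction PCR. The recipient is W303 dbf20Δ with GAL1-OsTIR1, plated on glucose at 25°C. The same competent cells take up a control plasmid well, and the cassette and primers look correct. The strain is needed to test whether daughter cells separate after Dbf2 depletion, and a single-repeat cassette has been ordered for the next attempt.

Likely cause: The correct integrants are dying. Dbf2-2 is this strain's only source of an essential activity, and a C-terminal tag lowers that activity too far. No auxin or OsTIR1 induction is needed, so glucose offers no protection. The single-repeat fusion is also inviable, and screening more colonies will mainly turn up misplaced cassettes or suppressors.

Solution: Change the recipient, and keep the cassette you have.

1. Bring in the dominant CDC14-TAB6-1 allele by a cross or by integration, and sequence it. It loosens the hold of the nucleolus on Cdc14, so less Dbf2 activity suffices for growth.
2. Repeat the 3×miniAID-kanMX transformation in that strain, using YPD with G418 at 25°C.
3. Check the junctions and sequence the dbf2-2 mutations, since recombination can remove them.
4. Spot the clones beside their untagged parent at 30°C. Use YPD, 2% raffinose with 1% galactose, and the same galactose medium with 0.1–0.25 mM indoleacetic acid. Good clones grow on the first two and fail on the third, while the parent grows on all three.
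5. Store several independent isolates, noting background markers and whether they retain wild-type CDC14.
6. Blot samples taken over time at the working temperature, and schedule the separation assay accordingly. Loss of growth can occur with protein still present.

If the rescued cells keep budding: This can happen after depletion at 30°C and does not by itself indicate a bad clone. Untagged cells with the bypass can leave mitosis even at 35.5°C, so do not count on warmth for a clean arrest, and pilot any combination of heat and auxin. Track buds, DNA content and lysis. Every control should contain CDC14-TAB6-1 and be matched for temperature, sugar, auxin and stage.

This diagnosis is established for W303 dbf2-2 dbf20Δ. Do not presume it for tagged wild-type DBF2 or a DBF20 strain.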